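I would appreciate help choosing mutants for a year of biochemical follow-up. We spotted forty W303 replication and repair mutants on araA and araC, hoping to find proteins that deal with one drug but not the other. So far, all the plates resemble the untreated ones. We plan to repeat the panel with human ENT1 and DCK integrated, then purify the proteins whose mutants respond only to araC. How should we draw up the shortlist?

Change the construct before shortlisting anything. DCK activates araA relatively poorly, so an apparently araC-specific mutant might simply never have encountered much active araA. The size of that shortfall is unknown, but it could misdirect your year.

Replace ENT1 with human adenosine kinase (ADK) and keep DCK. Initial phosphorylation is the main barrier for both drugs, and yeast imports enough by itself on defined medium lacking thiamine, adenine, uracil and leucine. Integrate the pair at LEU2 and correct any ade2 or ura3 defects so the panel grows on that medium.

Next, titrate each drug from about 10–20 μM, including a kinase-free control. Find doses at which the engineered parent grows and an engineered Pol δ proofreading mutant struggles. Rescreen with threefold spot dilutions over five days.

Shortlist a mutant as drug-specific only if the positive control responds to both drugs, the difference repeats, and blots show parental levels of both kinases. Include gemcitabine to help flag general analogue sensitivity.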